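Around each moult, the worm C. elegans falls asleep. The stock-centre mutant lacking ceh-17 sleeps roughly the normal amount, so you might dismiss that gene. Cross the mutation into a wild-type background, though, and a deficit appears. Something else in the stock was covering it up.

Fission yeast offers a companion case. Some genes cheat at inheritance by killing spores that lack them, yet look harmless in a stock carrying an unnoticed antidote. Both times, we misjudge a gene because of the company it keeps.

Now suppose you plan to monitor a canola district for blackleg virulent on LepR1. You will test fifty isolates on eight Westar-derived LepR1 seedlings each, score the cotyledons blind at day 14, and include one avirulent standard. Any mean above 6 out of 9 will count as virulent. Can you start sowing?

Ask what company LepR1 keeps. Your seedlings, like those worms and yeast, show you a gene in just one background. If its effect is muted there, you will think the fungus has defeated it.

And it is muted, though nobody knows how. Certain avirulent isolates score seven or eight on that line, against three or four with LepR1 in Topas. Others behave perfectly on both, and your standard may be among them.

So sow Topas-LepR1 too, and calibrate it with several avirulent isolates and a virulent one. Retest every high scorer there, checking that plain Topas exceeds about eight by day 14. Write "virulent" only when disease on Topas-LepR1 comes close to that on its parent.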